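Genes encoding parts of a protein complex sit in dense patches of an interaction network, while metabolic genes sit in sparse ones. Disease genes concentrate in certain functions, so they usually look more distinctive beside random genes than beside genes doing similar jobs.

Yeast mutants are often scored by the volume they gain before committing to division. A slow grower gains little even when its timing is normal, and so seems to have lost a brake on division. Timing cells born at the same size avoids this.

In both cases, a background trait moves the score, and something else gets the credit.

**Exercise.**

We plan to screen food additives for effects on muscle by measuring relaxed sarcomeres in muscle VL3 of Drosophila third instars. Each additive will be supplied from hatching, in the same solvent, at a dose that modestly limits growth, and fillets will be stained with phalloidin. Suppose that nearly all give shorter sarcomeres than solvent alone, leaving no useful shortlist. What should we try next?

**Solution.** The treated groups share a difference besides the one being scored. If it feeds the measurement, they can all become hits. Here it is body size, which corresponds to gene function or yeast growth rate. Sarcomeres can lengthen as larvae grow, even within the third instar, so additives that merely stunt may seem to act on muscle.

Laboratories differ on this relationship, so first plot sarcomere length against attachment-to-attachment fibre length in untreated larvae. Then repeat the comparison in VL3, pinned consistently, within a preset window that the groups share, such as 400–500 µm. Average per larva and report exclusions. Hits that vanish may reflect size alone, although an additive causing hypercontraction could vanish too, so retain unmatched results and body masses. Use stocks without Tubby, a body-shape marker that shortens sarcomeres, and measure crawling for the remaining hits, since reduced contraction can lengthen them.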